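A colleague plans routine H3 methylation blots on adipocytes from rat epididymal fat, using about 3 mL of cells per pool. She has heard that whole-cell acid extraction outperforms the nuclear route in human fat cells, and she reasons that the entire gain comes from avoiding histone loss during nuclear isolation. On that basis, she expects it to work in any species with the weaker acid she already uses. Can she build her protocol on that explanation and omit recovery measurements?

Her explanation is the likely one, but it cannot justify those shortcuts. The direct and nuclear protocols also differ in acid strength, so the gain cannot be assigned to the omitted step alone. Weaker acid might give up some of it.

What she can rely on is narrower. With 9–10 mL of abdominal subcutaneous adipocytes from women without diagnosed type 2 diabetes, collagenase-isolated and rested overnight, direct extraction gives two to three times the protein of nuclei pelleted through sucrose/NP-40. Staining suggests that about two-thirds is histone. She is changing species, depot and scale, and each is a reason to check recovery. I recommend this for her first pool.

1. Drain the washed cells and add sulfuric acid at the full 0.33 M (0.66 N), taking one packed-cell volume as a provisional amount.
2. Homogenize straight away with five Dounce strokes.
3. Centrifuge at 250 × g for 10 minutes and draw off the oil.
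4. Resuspend the pellet with the aqueous layer, transfer both to a clean tube, and rotate slowly for 2 hours at 4°C.
5. Centrifuge at 100,000 × g for 60 minutes at 4°C and collect the supernatant.
6. Bring it to 25% trichloroacetic acid and hold it on ice overnight.
7. Repeat the fast spin and give the pellet four ice-cold acetone washes.
8. Immunoblot the extract alongside reserved whole cells for H3 and H2B. Each lane must represent the same number of cells, since equal protein loading can make an enriched extract look good despite large losses.

Her benchmark from human cells is essentially all H3 and about 70% or more of H2B. A shortfall would be a reason to revisit the acid volume. She should make up the stronger acid and confirm recovery on one pool before committing the remaining animals.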